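PLIER-based splicing calls track gene expression on exon arrays

On Affymetrix Human Exon 1.0 ST arrays, a common pipeline summarizes genes with IterPLIER and exons with PLIER, then adds 16 to both before taking logs. This skews the splicing index, which is an exon's log change minus its gene's log change. In up-regulated genes, about 90% of significant exons are called skipped. In down-regulated genes, about 95% are called included. The index correlates with gene change at about -0.4 to -0.6, compared with nearly zero when the arrays are summarized with RMA.

It is tempting to read this pattern as splicing coordinated with expression, but the skew is an artifact of the pipeline. Taking it at face value means spending validation effort on spurious calls. Filtering out weakly expressed genes and exons does not remove it, and neither does tightening the threshold from p < 0.05 to p < 0.001.

IterPLIER gene signals tend to change more than the same genes' PLIER exon signals. The likely explanation is that IterPLIER exaggerates gene changes, but this is unproven. The added 16 could instead compress exon changes more than gene changes, since it affects dim signals most. The remedy is the same either way.

By default, summarize both genes and exons with RMA, and use its log2 output with no offset. Expect more balanced calls, roughly between 30:70 and 70:30 skipped to included, and possibly fewer of them. RMA removes the skew, but it is not known to identify individual splicing events more accurately.

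The skew occurs with core probesets, both in colon tumor versus normal comparisons and across many normal tissues. For simply identifying which genes are differentially expressed, PLIER is at little disadvantage. With other offsets, probesets, platforms or combinations of methods, check before trusting splicing calls.

To check, correlate the splicing index with gene log2 change across exons, and count skipped and included calls separately in up- and down-regulated genes. Judge the correlation by size, since even RMA's can be statistically significant. If it approaches -0.4 or is stronger, with lopsided counts that reverse with gene direction, set those calls aside and re-summarize with RMA if you have not already. If it is within about 0.1 of zero and the counts are roughly balanced, keep the pipeline and confirm candidates by RT-PCR.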